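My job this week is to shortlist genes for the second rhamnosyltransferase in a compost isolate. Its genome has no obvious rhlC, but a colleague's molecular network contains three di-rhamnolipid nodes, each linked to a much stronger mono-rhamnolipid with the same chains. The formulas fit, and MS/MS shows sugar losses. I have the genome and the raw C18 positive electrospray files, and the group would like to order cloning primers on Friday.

Before hunting for an enzyme, I need evidence that its product was in the extract. Mono-rhamnolipids can give weak di-rhamnolipid ions, probably by picking up rhamnose released in the source. Such ions have the right formula, lose sugar and form network nodes, so nothing I have been shown establishes production.

I will overlay the extracted ion chromatograms of each pair separated by 146.0579 Da. A real di-rhamnolipid should have its own peak, normally earlier. If the weak heavy trace merely copies the apex and shape of the light one, I will provisionally count one mono-rhamnolipid. Seeing that for all three pairs would strengthen my suspicion.

Real di-rhamnolipids also shed sugar, and the addition mechanism is only inferred. I will therefore run both kinds of standard to check retention and resolution, then look for the heavy ion in pure mono-rhamnolipid at a comparable concentration.

The primers can wait for that. If the nodes are probable artifacts, these files give no reason to seek a new transferase, although the isolate might still make di-rhamnolipids under other conditions.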